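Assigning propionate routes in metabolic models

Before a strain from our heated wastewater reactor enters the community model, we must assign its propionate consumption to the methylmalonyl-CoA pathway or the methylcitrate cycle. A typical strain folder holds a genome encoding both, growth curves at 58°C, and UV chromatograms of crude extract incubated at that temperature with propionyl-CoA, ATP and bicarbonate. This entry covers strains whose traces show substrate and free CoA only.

Keep carboxylation in the model until you have tested for free methylmalonate. Hot extract can hydrolyze methylmalonyl-CoA before the mutase acts, leaving neither a product peak nor downstream succinate.

1. Spike authentic methylmalonyl-CoA into extract at 58°C to estimate its loss constant, k. With steady production, the surviving fraction is (1 − exp(−kt))/(kt), so a one-minute half-life leaves about a seventh at ten minutes. If the spike persists, direct chromatography is adequate. If it vanishes without yielding methylmalonate, follow downstream products.

2. Label the product, because finding its free acid is the crucial test. Incubate extract at 58°C in 100 mM Tris, pH 7.8, with 1 mM propionyl-CoA, 40 mM NaH¹³CO₃ and 5 mM each of ATP, MgCl₂ and dithioerythritol. Stop samples at 0, 5 and 10 minutes. Omit ATP and propionyl-CoA in separate controls.

3. Dry under nitrogen. Avoid hot acid, which can decarboxylate malonates.

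4. Make the acid volatile by heating in 1:1 MTBSTFA and anhydrous acetonitrile for 30 minutes at 70°C.

5. Record m/z 289 and 290 by GC-MS. Run methylmalonate and succinate standards, since these isomers must be distinguished by retention time.

6. Subtract natural M+1, roughly 24% of the 289 signal, as measured with unlabeled standard. Rising label that requires ATP and propionyl-CoA indicates carboxylation. Do not enter it as a rate without calibrating recovery and counting remaining thioester and downstream products.

7. Check use in living cells by supplying 10% of their propionate uniformly ¹³C-labeled and analyzing protein-derived alanine and aspartate. The methylcitrate cycle delivers propionate intact to pyruvate, giving abundant M+3 alanine. Carboxylation with extensive citric acid cycle turnover gives mostly M+1 and M+2 in both.

8. Confirm the assignment with extract activities and comparative proteomics. Encoded enzymes may go unused, and the free-acid assay has had little testing across species.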